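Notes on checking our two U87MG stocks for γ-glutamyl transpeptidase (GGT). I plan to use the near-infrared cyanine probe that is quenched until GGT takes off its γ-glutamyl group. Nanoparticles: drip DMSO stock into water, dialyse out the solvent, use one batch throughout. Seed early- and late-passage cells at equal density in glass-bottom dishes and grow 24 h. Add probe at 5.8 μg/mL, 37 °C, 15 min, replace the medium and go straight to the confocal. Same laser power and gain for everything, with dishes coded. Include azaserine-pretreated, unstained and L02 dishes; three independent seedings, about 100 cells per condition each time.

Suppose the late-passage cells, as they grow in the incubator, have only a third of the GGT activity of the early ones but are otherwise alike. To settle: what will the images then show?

I start with what this kind of assay relies on. Cleavable GGT substrates are calibrated on enzyme in solution, where the substrate can reach the enzyme and the product stays to be measured. GGT faces outward on the plasma membrane, so access in live U87MG cells is good, and 24 hours should largely restore any surface enzyme lost to trypsin. Retention is less automatic, because cleavage happens outside the cell and I then change the medium. However, removing the charged glutamyl group leaves a lipophilic cyanine that should enter the adjacent membrane. Some will wash away, but to erase a threefold difference the late cells would have to retain about three times the fraction, and the stocks are otherwise alike.

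The method also needs signal to follow the amount of enzyme. If both stocks exhausted the probe, they could look equally bright. But 5.8 μg/mL is roughly several micromolar, in a large volume over a thin layer of cells, and the exposure is only 15 minutes. Some compression of the ratio is plausible, while a complete plateau is unlikely.

Could the particles injure the cells, so that I am imaging dying ones? Cyanines can be toxic with long exposure or strong illumination, but damage here would have to be substantial within minutes and favour one stock. With the DMSO dialysed out, a brief low dose and immediate imaging, I don't expect that.

I therefore expect the late-passage cells to be clearly dimmer than the early ones across the three seedings. After subtracting background, their signal should be roughly a third of the early value, perhaps somewhat more, since fluorescence is not perfectly proportional to activity. Azaserine-treated cells should be dim, unstained cells nearly dark, and L02 low. The plan should reveal the loss of GGT as it stands.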